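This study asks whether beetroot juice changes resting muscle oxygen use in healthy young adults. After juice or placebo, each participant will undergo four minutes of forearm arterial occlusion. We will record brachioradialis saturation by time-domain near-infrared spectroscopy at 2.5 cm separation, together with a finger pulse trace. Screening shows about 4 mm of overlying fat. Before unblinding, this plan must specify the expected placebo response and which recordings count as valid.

A desaturation slope reflects the instrument as well as the muscle. We will therefore take our expectation from comparable time-domain measurements, about 4 percentage points per minute. Continuous-wave values, oxygen-consumption arithmetic or an assumption that deeper sensing means faster decline could overstate it more than twofold. Baseline minus rate times duration gives 70 − 4 × 4, or roughly 54%, assuming a steady fall. Because reference data are sparse, we will update this rate using first-minute slopes from our own pilot. Loss of the finger pulse will establish occlusion, and shallow slopes alone will not justify exclusion.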